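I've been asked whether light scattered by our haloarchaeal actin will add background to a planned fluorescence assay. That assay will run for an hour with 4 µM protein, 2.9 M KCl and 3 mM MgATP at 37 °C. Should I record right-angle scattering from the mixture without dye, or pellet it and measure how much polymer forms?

The first option looks like judging a process by a side effect, which misses cases where the process runs without producing it. That can certainly happen here. A haloarchaeal actin can pellet with ATP yet show no scattering unless something like 17.6% PEG 8000 is present, probably to bundle its filaments. If I wanted a critical concentration, a flat trace could mislead me badly.

But scattered light is the very thing I've been asked about. Polymer that sends none to the detector adds no background, however much of it would pellet, so overlooking it can't change my answer.

I'll take the optical reading in the unmodified assay buffer, using the assay's own wavelengths and slits for the full hour. If it matches the protein-free blank, I'll report that scattering from the protein won't interfere.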